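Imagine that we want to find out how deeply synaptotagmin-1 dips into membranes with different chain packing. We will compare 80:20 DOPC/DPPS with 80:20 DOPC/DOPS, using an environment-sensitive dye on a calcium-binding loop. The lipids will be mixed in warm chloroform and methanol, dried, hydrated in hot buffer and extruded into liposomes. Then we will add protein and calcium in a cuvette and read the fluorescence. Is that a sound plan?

The signal arises when the labeled loop leaves water and enters the oily interior of a membrane, where the dye becomes brighter. So what we read depends on which lipids reached that membrane, and we should follow their route.

If we were painting a planar bilayer, that route would run through decane. Saturated DPPS does not dissolve in decane, something we know from working with it rather than from formal measurements. Nor could we just swap in DOPS, since in cholesterol-free membranes synaptotagmin-1 penetrates with DOPS and is largely kept out by DPPS. We would have to dry both mixtures over the aperture from water, rehydrate them and reseal with decane.

Now look at our route. We go from chloroform and methanol to a dry film, then to hot buffer and an extruder. There is no decane at any stage, so it can neither leave DPPS undissolved nor pick out DOPC in preference. This is the ordinary way to put a saturated lipid into vesicles. We extrude both sets of liposomes as planned and compare their fluorescence responses to calcium.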